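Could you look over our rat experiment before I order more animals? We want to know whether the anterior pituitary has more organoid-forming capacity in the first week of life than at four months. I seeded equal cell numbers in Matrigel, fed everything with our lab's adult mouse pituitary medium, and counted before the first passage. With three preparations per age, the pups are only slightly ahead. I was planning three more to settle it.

Add a second medium before adding replicates. In mice, the factor-rich adult recipe suppresses neonatal organoid formation, making the ages look alike, and replication cannot remove that bias.

Divide each rat preparation between complete medium and your serum-free base with only RSPO1, EGF, SB202190 and cholera toxin, at your usual doses. If pup yield rises while adult yield holds, compare ages primarily in this reduced medium. The recipe rests on limited mouse evidence, so if rats respond differently, omit factors singly, keep those whose removal lowers yield, and test that combination at both ages.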